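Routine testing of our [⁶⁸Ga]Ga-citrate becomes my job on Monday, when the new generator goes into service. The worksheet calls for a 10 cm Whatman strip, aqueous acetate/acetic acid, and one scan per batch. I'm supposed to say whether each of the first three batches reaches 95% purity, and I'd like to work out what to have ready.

The worksheet tells me where the product goes, but I also need to see where the impurity goes. Free gallium can run as two peaks under these conditions, one near the start and one up with the citrate. If a batch were 8% free gallium and, say, half of that moved, I'd read 96% and wrongly pass it. Nothing on its scan would warn me.

So I need some plain generator eluate first. Other labs' results are mixed, and only our own paper, buffer and way of spotting will tell me what happens here. I'll run the eluate on one strip and citrate on another, then overlay the traces.

I'll also have iTLC-SG ready, along with 100 mL of water containing 1.36 g sodium acetate and 0.58 mL acetic acid. That puts free gallium at about Rf 0.1 and citrate at about 0.9.

If the paper shows no eluate counts under the product peak, the worksheet stands. If it shows any, I'll redo both controls on iTLC-SG, divide the scans near Rf 0.5, and judge the three batches by the percentage of total counts above that line.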